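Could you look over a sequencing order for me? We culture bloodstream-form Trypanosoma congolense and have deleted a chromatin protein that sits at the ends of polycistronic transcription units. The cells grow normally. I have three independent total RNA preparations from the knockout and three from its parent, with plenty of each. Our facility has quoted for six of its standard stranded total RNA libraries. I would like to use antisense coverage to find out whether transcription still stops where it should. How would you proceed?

I would order twelve libraries, two from each RNA. In bloodstream T. brucei, poly(A) selection and rRNA depletion expose different termination defects. Depletion shows the broad antisense increase after loss of histone variant H4v, which selection barely registers. Selection shows the peaks near termination sites after loss of base J, which depletion misses.

The likely reason for that miss is that depleted libraries contain 10 to 100 times more baseline antisense. When a fraction f of it rises k-fold, the total changes by a factor of 1 + f(k − 1). A fivefold rise in 2% of the signal gives just 1.08-fold, however deeply you sequence. Your knockout could have either kind of defect, so here is my plan.

1. Divide each RNA between a stranded oligo(dT)-selected library and a stranded, random-primed, rRNA-depleted library. This matters more than anything downstream.
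2. Count the strands separately along entire chromosomes in 5 kb windows with 1 kb steps, widening them if reads are scarce. Assign antisense from each unit's direction. At head-to-tail junctions, readthrough will be sense.
3. Convert to reads per million mapped reads and divide knockout by parent within each library type. Avoid scaling to total antisense or unit interiors, which would erase a uniform rise.
4. Plot the ratios against unit boundaries, scoring local peaks and unit-wide increases separately.
5. Confirm that sense coverage is steady. If you can obtain T. brucei control RNA, include a J-null line for selection and an H4v knockout for depletion, along with their parent.
6. State the RNA fraction with every result, and inspect both before calling termination normal.

The magnitudes rest on limited evidence and may differ in your species, so compare your parent's antisense between preparations to learn your own background. Also, a change seen only after selection could reflect processing or stability. You would need nascent RNA to establish readthrough.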